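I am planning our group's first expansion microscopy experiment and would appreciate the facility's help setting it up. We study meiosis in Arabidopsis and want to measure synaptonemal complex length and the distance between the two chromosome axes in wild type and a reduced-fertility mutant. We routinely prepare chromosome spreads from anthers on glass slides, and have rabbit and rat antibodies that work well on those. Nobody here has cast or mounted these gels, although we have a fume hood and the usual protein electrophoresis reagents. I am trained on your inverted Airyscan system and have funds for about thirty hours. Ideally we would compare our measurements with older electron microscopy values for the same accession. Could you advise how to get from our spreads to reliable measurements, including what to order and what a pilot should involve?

I'd start with roughly fourfold U-ExM, staining after expansion. With Airyscan, that should resolve axes about 100 nm apart.

Order sodium acrylate, 40% acrylamide, 2% bisacrylamide, formaldehyde, poly-L-lysine, glass-bottom dishes, and Alexa 488 and 568 secondaries cross-adsorbed against rat and rabbit as appropriate. Handle monomers and formaldehyde in the hood.

Pilot six wild-type spreads on coverslips:

- Photograph pachytene cells with DAPI, then anchor in 1.4% formaldehyde and 2% acrylamide for five hours at 37°C.
- Cast on ice in PBS with 19% acrylate, 10% acrylamide and 0.1% bisacrylamide, adding 0.5% each of TEMED and APS last. Set for an hour at 37°C.
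- Denature in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9, at 95°C, comparing 30 and 90 minutes.
- Wash thoroughly, stain overnight at double your usual concentration, add secondaries, expand in water and mount on poly-L-lysine.

Look for complete transfer and continuous axes. ASY1 fades at synapsis, so REC8 is a better marker. If antibodies fail, stain before gelation and digest with proteinase K.

Calibrate expansion against the photographed cells, trace lengths in 3D, and measure face-on spacing peak to peak. EM values may differ through shrinkage or edge-to-edge measurement. The complex may also expand differently from the cell, so treat corrected spacings as estimates. To check, divide expanded wild-type spacing by the centre-to-centre EM value, and report this apparent factor alongside the cell's. Process both genotypes together and compare them directly.

Allow eight hours for piloting and the remainder for about 20 cells per genotype, from at least three plants each. Arrange the first mounting session with us.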